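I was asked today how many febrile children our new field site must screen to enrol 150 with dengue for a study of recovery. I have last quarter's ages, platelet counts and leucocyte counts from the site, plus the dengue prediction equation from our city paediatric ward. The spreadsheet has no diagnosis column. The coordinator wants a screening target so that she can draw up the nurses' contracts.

The target is 150/(πc), where π is dengue prevalence among those screened and c is the fraction of cases who enrol. So I really need π.

Could I extract it from the spreadsheet? Expectation-maximisation would give me a number, but only a trustworthy one if children with and without dengue each closely resemble their city counterparts. A different mix of other fevers could break that unnoticed. If my estimate is a quarter too high, the contracts end with only 120 children enrolled. Averaging the predictions avoids that amplification but anchors me to the city's prevalence. Evidence on these errors is limited to a few settings, so I cannot apply a standard discount.

I will ask for representative laboratory-confirmed records. Failing that, I will have about 400 consecutive eligible children tested regardless of blood count, giving π to about ±5 percentage points. Meanwhile, the coordinator gets a provisional range. Once diagnoses arrive, I will calculate the target, use the lower confidence limit for contingency staffing, and remeasure when the season turns.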